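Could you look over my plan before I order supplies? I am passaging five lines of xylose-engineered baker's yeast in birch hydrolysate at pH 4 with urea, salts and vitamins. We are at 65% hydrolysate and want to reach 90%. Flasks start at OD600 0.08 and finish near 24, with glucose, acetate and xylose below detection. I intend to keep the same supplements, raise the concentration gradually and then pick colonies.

Go ahead with your current supplements. Cheap medium becomes a problem when cultures stall before xylose, which they use last, so that passaging selects tolerance without xylose consumption. That is when most lines should get yeast extract. Your flasks finish with no detectable xylose, so they already pass through the phase you need. Keep restarting at 0.08, and increase the hydrolysate whenever lag and final density stop improving, continuing your sugar measurements. At 90%, test colonies from all five lines in that same medium and choose by residual xylose and biomass.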